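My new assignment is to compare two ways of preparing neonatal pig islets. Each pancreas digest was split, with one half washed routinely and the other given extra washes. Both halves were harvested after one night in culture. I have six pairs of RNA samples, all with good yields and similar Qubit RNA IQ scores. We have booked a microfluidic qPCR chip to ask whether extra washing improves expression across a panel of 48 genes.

There is no time course here, but every sample comes from day 1. Neonatal pig islet RNA from days 0 and 1 is best presumed degraded, with a typical RNA integrity number (RIN) around 2 to 3. Leftover acinar cells probably supply the RNase. Extra washing might remove some of them, preserve more RNA and so appear to boost expression.

Matching IQ scores do not reassure me, since that dye assay can give a passing score to heavily fragmented, poorly amplifying material. Nor will the chip's preamplification rejoin broken templates.

I will begin by writing down the acinar carryover in each half. Next, all twelve samples go on a Bioanalyzer ahead of reverse transcription. Without one, I would use a denaturing gel and demand sharp, unsmeared 28S and 18S bands. Both halves of a pair need adequate and similar RIN. Seven or better is good, five to seven calls for care, and less than five is poor. Two equally poor halves still fail.

Support for this weakness of IQ is sparse, so I will check it locally. I will add intact RNA from older cultures to cover the full quality range, then obtain IQ, RIN and reference-gene Ct for each tube. IQ earns a role as our screen only if it flags the bad ones.

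With input held constant, a plot of unnormalized Ct against RIN will show whether my cutoff is sensible. Template falls by a factor of (1 + E)^d for d extra cycles at fractional efficiency E. Two cycles at E = 0.9 would mean about 3.6-fold less, and one correction is unlikely to suit 48 transcripts that decay unequally.

Failing pairs will be left out. If most fail, I will ask to repeat the experiment with harvest around day 3. If the overnight point is indispensable, I can offer only exploratory results from short amplicons. My write-up will give RIN by washing method and identify every omitted pair.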